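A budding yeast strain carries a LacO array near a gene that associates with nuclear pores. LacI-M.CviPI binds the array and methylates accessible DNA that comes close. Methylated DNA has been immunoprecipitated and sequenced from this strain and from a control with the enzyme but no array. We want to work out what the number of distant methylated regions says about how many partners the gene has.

Start with one target region. If it spends a fraction p of time t within reach of the enzyme and is stably marked at rate k while there, its methylated fraction is roughly 1 − exp(−kpt). A partner is counted only when this rises detectably above background.

Now, p describes encounters with the array. An array beside a pore attachment probably explores little space, making p negligible for most distant regions. More intervening chromatin brings more regions within reach. Flanking DNA stays close either way, so local methylation cannot certify long-range sensitivity.

The count therefore depends on placement, which gives the procedure:

1. Compute d = min(distance to the left Mlp1 peak, distance to the right Mlp1 peak).
2. If d is under about 3 kb, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb.
3. For broad discovery, rebuild at d = 7–9 kb.
4. Recount gains beyond 30 kb or on other chromosomes, and report d alongside.

The motion argument is an inference, and the window is approximate. Check it by comparing near and offset arrays at your locus.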